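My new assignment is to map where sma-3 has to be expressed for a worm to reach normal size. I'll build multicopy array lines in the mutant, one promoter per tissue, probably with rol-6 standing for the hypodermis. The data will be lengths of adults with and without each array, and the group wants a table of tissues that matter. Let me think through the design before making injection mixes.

A rushed table could say "hypodermis: no" when the tissue does contribute. An array of rol-6p::sma-3 can do nothing for length alone and still improve the rescue given by pharyngeal constructs. My choice of driver and a combination test therefore matter most.

First, I'll inject elt-3p::gfp::sma-3 (pCS223), keeping rescue constructs at 5–50 ng/μL. It is known to rescue wk30 partially, so I expect carriers about a fifth longer than their siblings. Native-promoter sma-3 will show me what is attainable.

Second, if rol-6 fails alone, I'll mix it with myo-2p::sma-3 and marg-1p::sma-3 and compare against those two without it. The three do better in both wk30 and e491, and reach native-promoter length in e491. Simply injecting more rol-6 plasmid doesn't help.

Third, I'll measure carriers and siblings 96 and 120 hours after egg laying at 20°C, giving the slow mutants time to develop.

Why would a working hypodermal promoter fail? Collagen promoters cycle with the molts, so SMA-3 might be scarce when growth needs it. Alternatively, the construct or array might express too little throughout, and sharing an array might boost it. Neither account is established. Even the advantage of pCS223 may lie in its different cassette. I would do the same injections under either explanation.

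Finally, labs don't all see the same pattern, so I'll put one cassette behind rol-6, elt-3 and the native promoter in a null mutant, match dose and marker, and score several healthy lines against siblings at 120 hours. That will identify a usable driver without explaining the difference. If rol-6 rescues, I'll keep it. If elt-3 succeeds where rol-6 fails, I'll use elt-3. If nothing rescues, including the native construct, I'll fix the cassette or array. If only the native construct works, I'll go to the pharyngeal combination before filling in the hypodermis row.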